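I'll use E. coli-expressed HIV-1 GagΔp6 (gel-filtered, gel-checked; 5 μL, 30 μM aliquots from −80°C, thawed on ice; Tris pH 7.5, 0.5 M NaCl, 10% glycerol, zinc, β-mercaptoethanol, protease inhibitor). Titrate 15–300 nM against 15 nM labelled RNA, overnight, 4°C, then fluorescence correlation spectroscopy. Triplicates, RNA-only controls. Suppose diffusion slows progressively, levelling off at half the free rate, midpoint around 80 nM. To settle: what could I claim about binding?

My first thought is whether freezing and thawing could aggregate the Gag, since neither gel filtration before freezing nor a denaturing gel would reveal that. However, small aliquots in glycerol and high salt, with zinc and reductant protecting the zinc fingers, should tolerate one thaw. I would need to lose half the active protein to shift the midpoint twofold. Large aggregates carrying RNA would also tend to give bright bursts and erratic correlation tails, so a smooth approach to a plateau makes them an unlikely explanation.

Next I wonder what the storage buffer does as it comes along with the protein. Glycerol raises viscosity, salt weakens RNA binding, zinc can promote RNA cleavage, and thiols can alter dye blinking. But even the top point is a hundredfold dilution, adding only 0.1% glycerol and 5 mM NaCl, with the other additives equally diluted. That changes viscosity by under 1%, whereas I would need it to double. RNA cleavage overnight would speed diffusion, and some Gag sticking to the tube would make binding look weaker without creating it.

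What about the size of the change? Halving the diffusion coefficient doubles the hydrodynamic radius, which means roughly eight times the volume for similar shapes. Gag can oligomerise, compact RNA and promote RNA dimerisation, so I can't turn that into a protein count. With 15 nM RNA and possibly several Gag molecules on each, free Gag may also be appreciably below the total added.

I think you can claim that GagΔp6 binds this RNA saturably, with half-maximal binding at about 80 nM total protein under these conditions, forming complexes with about twice the free RNA's hydrodynamic radius. I would report that as an apparent affinity. It doesn't establish a single-site dissociation constant or stoichiometry, and claiming sequence specificity would need a comparison RNA.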